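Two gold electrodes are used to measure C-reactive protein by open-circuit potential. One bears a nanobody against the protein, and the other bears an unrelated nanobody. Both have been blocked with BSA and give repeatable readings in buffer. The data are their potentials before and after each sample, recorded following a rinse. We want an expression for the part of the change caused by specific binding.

Most people would first subtract the control's shift from the sensor's. To see what that assumes, write each shift as a sum:

ΔE(sensor) = B + D + Ps

ΔE(control) = D + Pc

Here B is binding, D is shared drift, and Ps and Pc are each surface's response to mere protein contact. The difference is therefore B + Ps − Pc.

In buffer blanks both P terms are zero, so blanks cannot test them. Yet Pc can be markedly positive despite BSA blocking, even when the protein washes off and leaves no measurable mass. A positive Pc inflates a negative B and masks a positive one. With B around ten millivolts, a few millivolts matter.

Nor can we count on cancellation, since different nanobody surfaces may move in opposite directions. We must bring both P terms near zero, which means conditioning both electrodes:

1. Couple the nanobodies in buffer with 0.1% BSA, and wash with that buffer followed by 1× PBS.
2. **Hold both electrodes overnight at 4 °C in 1× PBS containing 10 nM lysozyme.** This is the step that suppresses the contact response.
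3. Wash with 1× PBS and leave in blank sample buffer for 15 minutes at room temperature.
4. Wash with 0.001× PBS and read the baseline in it.
5. Apply each sample for 15 minutes at physiological ionic strength, then wash and read as before.

Now test each term, plotting the electrodes separately. For Pc, give spare conditioned and unconditioned controls the whole analyte range and analyte-free matrix. Conditioned ones should remain within blank variability, and if unconditioned ones do too, conditioning is unnecessary. For Ps, give sensors unrelated proteins. For B, confirm that the target response survives. Place the detection threshold three standard deviations beyond the protein-exposed control mean, in the binding direction.

The remedy is empirical, with narrow evidence and no established mechanism. Positively charged lysozyme may associate with an acidic analyte like this one, so screen other dilute protein blockers if it interferes.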